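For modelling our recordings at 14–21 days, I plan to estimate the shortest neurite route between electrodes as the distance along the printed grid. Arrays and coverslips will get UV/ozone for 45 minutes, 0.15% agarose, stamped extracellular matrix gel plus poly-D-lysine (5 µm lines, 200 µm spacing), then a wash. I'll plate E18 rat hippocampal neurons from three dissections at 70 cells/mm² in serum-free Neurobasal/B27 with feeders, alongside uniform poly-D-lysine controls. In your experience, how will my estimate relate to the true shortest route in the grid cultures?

The obvious reading is that neurites follow the printed lines, so the shortest route is the sum of the horizontal and vertical steps between electrodes. Cell bodies tend to settle at intersections, and at 70 cells/mm² you are plating roughly three per node, with ample time for axons to span the 200 µm links.

What could undo that is growth across the squares by week three, since a diagonal would shorten a route by up to about 30%. But neurites would need something to grip over a gap far beyond a growth cone's reach. Agarose is a hydrated, neutral layer that adsorbs little protein, neurons don't digest it, and it lasts for weeks in culture. Serum-free medium also limits both adhesive protein deposition and the glial spread that could provide a bridge. An occasional stray fibre or a bundle rounding a corner would change little across the array.

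So the geometry should hold at 14–21 days, and distance along the grid should closely approximate the true shortest neurite route.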